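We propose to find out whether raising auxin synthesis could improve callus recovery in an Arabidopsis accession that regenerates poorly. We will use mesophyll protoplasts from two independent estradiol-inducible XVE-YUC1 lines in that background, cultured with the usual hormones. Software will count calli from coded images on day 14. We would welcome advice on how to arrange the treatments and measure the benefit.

Subjective scoring is the usual objection to callus counts, but automated counting of coded images answers it. My concern is the temptation to let an undriven gene represent an absent one. Where cells need very little of something, a remnant can do the whole job. Bacteria require so little biotin, for instance, that a crippled biotin-making enzyme can support growth when plentiful, and its damaged part then seems unnecessary.

Callus formation can similarly respond to the YUC1 made without estradiol. Measuring benefit against vehicle would cancel that gain, and you might abandon a useful approach.

Define the benefit as each line's advantage over the untransformed accession under identical treatment, including no inducer. Isolate them in parallel, plate at equal density, and include untreated wells plus 0, 0.1 and 1 µM estradiol in 0.1% DMSO, over three isolations. Timing is a separate matter to test, as induction just before the first divisions can beat induction at plating. Find when this accession starts dividing, and try both.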